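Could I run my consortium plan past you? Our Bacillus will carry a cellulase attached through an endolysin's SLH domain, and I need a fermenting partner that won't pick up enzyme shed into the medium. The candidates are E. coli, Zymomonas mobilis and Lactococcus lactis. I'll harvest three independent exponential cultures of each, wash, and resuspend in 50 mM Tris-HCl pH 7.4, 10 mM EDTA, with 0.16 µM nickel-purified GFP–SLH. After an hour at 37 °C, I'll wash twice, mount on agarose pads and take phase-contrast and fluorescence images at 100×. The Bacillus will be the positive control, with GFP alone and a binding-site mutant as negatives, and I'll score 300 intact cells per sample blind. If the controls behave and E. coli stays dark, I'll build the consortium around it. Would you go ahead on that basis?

Imagine that E. coli stays dark on the slide, yet collects cellulase in the consortium. What could we have missed? Inactive probe would show up in the Bacillus control, while GFP alone and the mutant cover nonspecific sticking. Washing could remove weakly bound protein, but such binding is less likely to compete with firm attachment to Bacillus. SLH domains generally recognize pyruvylated wall polysaccharides, and E. coli lacks the usual Bacillus polymer, so a true negative is plausible.

The step those controls cannot vouch for is the incubation. An hour in Tris with 10 mM EDTA at 37 °C removes the magnesium and calcium that hold a Gram-negative outer membrane together. It releases a substantial share of the lipopolysaccharide, along with associated surface material, and makes the membrane leaky. E. coli, and probably Zymomonas, would therefore present a different surface from the one they have in culture. They could still look intact by phase contrast, because peptidoglycan preserves their shape. Bacillus has no outer membrane, so its bright signal tells us nothing about this damage.

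The error could run either way. Probe entering damaged cells could make a suitable partner look positive, although that would not undermine a dark result. More relevant to your decision, we could strip away surface material that binds the probe, release it as a soluble competitor, or suppress adsorption that depends on divalent cations. Any of these could leave E. coli dark with every control behaving. We therefore cannot treat EDTA as simply making the test more demanding, and SLH binding should not require it.

I would make one change before going ahead: replace Tris–EDTA with the intended consortium medium, without added chelator, for the binding and washes of all strains and controls. I am confident that the present buffer disturbs the surface we need to test, although a false negative is only a modest risk. If E. coli stays dark in medium while Bacillus lights up, building around it is reasonable.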